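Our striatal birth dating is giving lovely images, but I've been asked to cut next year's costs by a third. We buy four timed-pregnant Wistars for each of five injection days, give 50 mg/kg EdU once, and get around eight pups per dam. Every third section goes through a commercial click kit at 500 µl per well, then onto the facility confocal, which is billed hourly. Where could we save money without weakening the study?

I'd cut click reagent and confocal costs first, try half the EdU dose, and keep four dams per day. The dam receives the injection, so the litter is your experimental unit, and extra pups can't replace it. Split last year's invoices into animals, reagents and imaging to see how far each of these will take you.

- Make your own click mix. A usual starting point is 2 to 4 mM copper sulfate, 2 to 8 µM sulfonated fluorescent azide and 100 mM sodium ascorbate in Tris-buffered saline at pH 7.6, for 30 minutes. Make the ascorbate fresh and add it last. This costs a small fraction of the kit price.

- Reduce the volume. About 200 to 250 µl covers small sections in a 24-well plate on a rocker, and 100 µl is often enough for a mounted section inside a hydrophobic barrier.

- Try 25 mg/kg EdU, which usually labels clearly with little effect on litter size. Eight pups is low for Wistars, and EdU is toxic enough that a single higher dose can shrink litters. You'd halve your EdU use and may get more pups. The gain is uncertain, so compare live births in the first few dams with your supplier's average. Check that labelled counts match those at 50 mg/kg before pooling doses or years.

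- Stain every sixth section from a random start, aiming for about eight to twelve through the striatum. This halves both staining and imaging. Keep the rest in cryoprotectant at minus 20 °C.

- Process two or three pups per litter at each age, including both sexes. Bank or share the other brains.

- Use a widefield microscope or slide scanner for EdU counts and maps, saving the confocal for colocalisation and figures. If you need confocal throughout, sample fields systematically at 20x instead of tiling everything.

- Buy EdU as bulk powder. Twenty 300 g dams need only about 150 mg in total at 25 mg/kg. Confirm weight gain before injecting.

Before switching, recount your existing data using alternate sections and fewer pups, and check that the litter means and their spread barely change. Then compare homemade mix with the kit on adjacent sections, paying attention to faint, speckled nuclei, especially at the lower dose.

If animal costs dominate and you still fall short, price in-house timed mating, including cage charges, or share litters with another lab. I'd drop the least informative injection day before reducing every group to three dams.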